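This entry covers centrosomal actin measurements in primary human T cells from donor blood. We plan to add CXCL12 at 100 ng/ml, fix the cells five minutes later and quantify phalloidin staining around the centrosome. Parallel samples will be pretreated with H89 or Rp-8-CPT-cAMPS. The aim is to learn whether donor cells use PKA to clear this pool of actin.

1. Pretreat with vehicle or 200 µM Rp-8-CPT-cAMPS for 30 minutes, then give each group 0, 25 or 100 ng/ml CXCL12. The 25 ng/ml samples matter most. In CEM cells, the antagonist misses PKA-dependent actin loss at 100 ng/ml but partly inhibits it at 25. Testing only the full dose could therefore make an H89 effect look off-target.

2. Confirm that vehicle samples respond clearly at 25 ng/ml. H89 blocks actin loss in primary T cells, but the dose effect is established only in CEM cells, so this concentration is a starting point.

3. Subtract each stimulated value from the same pretreatment's unstimulated value. A drug that raises resting actin can otherwise appear protective without reducing the loss.

4. Judge resting effects by actin. Primary T cells are already round, so shape can hide a drug's action.

5. At full CXCL12, compare the PKA-anchoring disruptor Ht31 (20 µM, one hour) with its control, Ht31-P, because it works without competing with cAMP.

If the low-dose loss shrinks and Ht31 inhibits while Ht31-P does not, report a PKA contribution.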